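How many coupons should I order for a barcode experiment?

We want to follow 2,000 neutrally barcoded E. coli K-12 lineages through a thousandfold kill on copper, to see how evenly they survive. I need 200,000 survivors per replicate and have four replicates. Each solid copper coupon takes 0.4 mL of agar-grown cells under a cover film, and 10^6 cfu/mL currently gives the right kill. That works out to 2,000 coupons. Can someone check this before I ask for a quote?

Your arithmetic is right, but one or two coupons per replicate may be enough if you raise the density.

Survivors per coupon = density × film volume × 10^(−R), where R is the log reduction. At R = 3, your present suspension leaves 400, whereas 10^9 cfu/mL should leave 400,000.

You might expect so many cells to bind the dissolved copper and spoil the kill. A binding calculation can even predict less than one log. On the metal itself, however, wet-film killing of E. coli stays about the same from 10^5 to 10^9 cfu/mL. Support for this is thin and findings elsewhere are mixed, so do a pilot before ordering.

1. Settle the pre-culture first. Scrape more plates and suspend the cells in 1/500 nutrient broth at every density. Expanding the pool in liquid would make it less susceptible and loosen the bottleneck you are trying to study.

2. Measure R as log10(control count / copper count), with inert controls held for the same time.

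3. Expose 10^6, 10^8 and 10^9 cfu/mL side by side, using at least three independent cultures. Regress R on log10 density and check that the slope's confidence interval rules out a change that would upset your design. Treat zero counts as lower bounds on R. Do not borrow your earlier baseline, since runs can differ by about a log.

4. If R misses 3, adjust contact time through a time course on fresh, identically prepared coupons.

5. Verify that recovery halts killing by comparing a small inoculum in saline, fresh full-strength nutrient broth and the same broth pre-incubated with copper.

If the pilot agrees, budget eight copper coupons for the main experiment, plus controls and spares. Count survivors in every replicate before sequencing, because one extra log of killing would leave you short. Describe the raised inoculum as a departure from ISO 22196.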